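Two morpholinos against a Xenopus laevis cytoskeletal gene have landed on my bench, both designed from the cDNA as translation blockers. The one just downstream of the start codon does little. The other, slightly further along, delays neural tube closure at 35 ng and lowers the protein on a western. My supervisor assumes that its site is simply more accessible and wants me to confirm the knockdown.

A cDNA shows exons already joined, so a continuous 25-base target may be two separate pieces in the pre-mRNA. Those pieces are not necessarily harmless. Around 12 consecutive bases pairing beside a splice site can leave the intron unspliced. The evidence is slight, and does not say how often this occurs or which half acts. An unbroken target in an internal exon carries another risk, exon skipping, even when it covers the start codon. Either could explain our stronger oligo and its western.

1. I will place both targets on the genomic sequence, using genomic PCR if the assembly is doubtful, and count the matching bases on either side of any junction.

2. I will inject 35 ng and collect neurulae with control-injected siblings. Very early embryos would mislead me, because their maternal mRNA is already spliced.

3. I will run RT-PCR between the exons bordering the junction, or those on both sides of a targeted internal exon. A retained intron adds its own length to the product, whereas a skipped exon shortens it. Incomplete inhibition should show normal and abnormal bands together. If the intron is long, I will include an intronic primer.

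4. To exclude genomic DNA and background pre-mRNA, I will require any larger band to survive DNase, vanish when reverse transcriptase is omitted, and be enriched over the siblings. I will then sequence the altered products and check for premature stop codons.

5. I will measure how much properly spliced message remains relative to a reference transcript. The upper band alone could understate the effect, since nonsense-mediated decay may clear that RNA.

6. I will seek the same closure defect with an effective, non-overlapping morpholino, and inspect splicing of close paralogues, including the other homeologue if present.

Splicing may turn out to be untouched, but accessibility remains a guess until I have looked.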